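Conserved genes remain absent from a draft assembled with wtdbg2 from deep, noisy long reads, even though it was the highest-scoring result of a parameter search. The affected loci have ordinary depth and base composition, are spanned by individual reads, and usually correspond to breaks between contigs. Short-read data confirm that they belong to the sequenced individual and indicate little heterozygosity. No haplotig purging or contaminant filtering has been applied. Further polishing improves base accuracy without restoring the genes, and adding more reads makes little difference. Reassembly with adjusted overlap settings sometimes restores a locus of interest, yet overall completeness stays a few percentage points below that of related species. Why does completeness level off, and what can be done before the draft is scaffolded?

The plateau most likely arises because each wtdbg2 run misses or prunes some real overlaps, dropping sequence at contig breaks. Changing parameters moves those breaks around, so even the best run can lack genes that another recovers, and merging them may beat both. Extra depth doesn't change the method, and polishing cannot restore whole missing loci.

Before scaffolding, I'd work in this order:

- If you have old Nanopore signal files, rebasecall with the best compatible model.
- Run wtdbg2 with ordinary and homopolymer-compressed k-mers, which probably detect different overlaps. For Nanopore, try -x ont -p 0 -k 17 and -x ont -p 19 -k 0. Compare which BUSCO genes each recovers, since similar totals can hide different sets, and align them to see whether one spans the other's breaks.
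- If they are complementary, merge with quickmerge, using the more complete run as query, -ml 10000 and -l near the other's N50.
- Also run Flye, which may win outright, with --nano-raw for older Nanopore reads, --nano-hq for those under about 5% error, or --pacbio-raw for CLR. For very deep data, use --asm-coverage 50 with --genome-size.
- Try an assembler that corrects reads first, such as NextDenovo. Canu is a good but much slower alternative.
- Polish each equally, including the merge, with long reads and then one or two rounds of short reads.
- Compare BUSCO using the same version and lineage, Merqury k-mer completeness, total length and your missing loci. Check that reads map continuously across the recovered regions, since N50 alone can reward misjoins. Merging doesn't always help, so keep the merge only if completeness and contiguity improve without appreciable duplication or inflated size.

For a quick test, extract reads covering a dozen affected loci and their flanks, and assemble them locally with Flye. Intact genes would strongly implicate wtdbg2. Also align related proteins to the draft with miniprot to distinguish absent genes from split or undetected ones. If several assemblers break at the same places, look for flanking repeats, which may need longer reads.

Take the best supported assembly as your new backbone. If a few loci are still missing, patch them from another assembly or a local one, requiring several spanning reads at each junction.

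Move on when completeness approaches that of the relatives and the remaining absences are explained. Scaffolding only orders and orients existing contigs, so anything missing now will stay missing.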